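Confocal staining is supposed to tell us how much biofilm lines a water pipe. But big clusters can light up only at the surface, probably because the dye stalls there. Image more samples, and each repeats the same underestimate.

Peroxide is supposed to link cysteines in proteins. Pairs hidden in the interior can stay mostly unlinked for days, probably because the oxidant can't get at them. In both, restricted access seems to create a bias that repetition won't remove.

Now try this.

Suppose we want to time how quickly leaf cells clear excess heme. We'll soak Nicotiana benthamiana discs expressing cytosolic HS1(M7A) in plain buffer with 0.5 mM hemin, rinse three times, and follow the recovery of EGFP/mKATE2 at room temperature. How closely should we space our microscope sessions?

That schedule presumes the loading agent gets inside. Hemin is our dye or peroxide, and the cytosol our hidden interior. If nothing arrives, the first reading is already at baseline, and we announce astonishingly fast clearance.

And hemin without surfactant can leave the cytosolic sensor unmoved, probably because uptake is poor. Labs don't all agree, so check for a shift before booking anything. Alongside, load through the plant's pathway, with 0.5–2 mM 5-aminolevulinic acid for 24 hours in darkness. The ratio should drop, while a day in 125–500 µM gabaculine should lift it. Plastids and mitochondria respond too, but nuclei hardly do. Then space your sessions from a pilot washout, remembering that leftover precursor may keep supplying heme.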